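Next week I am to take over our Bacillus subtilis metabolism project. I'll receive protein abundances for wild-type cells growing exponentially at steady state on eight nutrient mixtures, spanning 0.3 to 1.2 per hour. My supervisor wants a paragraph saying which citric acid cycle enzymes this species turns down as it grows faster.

That paragraph will be a claim about the species, and I'll be holding one dataset. Simply listing my negative slopes won't do. Between about a third and half of this organism's genes don't hold their sign across datasets, and I can't tell from our measurements which ones those are.

So my first task is finding independent wild-type, steady-state data, with lots of conditions and at least a twofold growth span per source. I'll match gene names and work in copy fractions. Within each source, I'll retain proteins seen in half the conditions or more, add 10⁻⁸, and regress the natural log on growth rate. A second fit with zeros as missing will show whether nondetections are steering anything.

Then comes the important table, with one row per enzyme and one slope and standard error per source. I mustn't explain away mismatches as either bad measurement or nutrient-specific control, because the cause isn't known. Any overall number will be labeled as an inverse-variance weighted average of these sources.

I'll name the enzymes that fall throughout, give every slope for the disputed ones, and call any decline seen only in our data unconfirmed.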